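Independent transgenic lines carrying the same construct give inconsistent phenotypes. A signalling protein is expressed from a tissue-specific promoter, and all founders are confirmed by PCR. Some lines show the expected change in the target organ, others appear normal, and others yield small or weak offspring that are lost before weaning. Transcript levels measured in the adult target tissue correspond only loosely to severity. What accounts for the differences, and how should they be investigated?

The likeliest cause is integration site, which, together with copy number, changes where, when and how strongly each line expresses. Normal lines may be silenced, while weak pups suggest early or ectopic signalling. Adult measurements miss that window and sample only survivors.

Start by comparing transgene expression across lines while the organ is developing, using in situ hybridisation or RT-qPCR on several tissues. Include no-RT controls and a downstream pathway target. Genotype litters before birth and at weaning, including dead pups, to time the losses.

If independent lines lose pups, check developmentally related organs too, sampling every lobe or region because expression can be patchy. A signal that maintains progenitors may preserve cells there that normally use the promoter only briefly.

Variation within a line suggests founder mosaicism, segregating insertions or mixed background, so backcross and check copy number. Suspect insertional disruption if a defect is unique to one line, especially in homozygotes.

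Trust phenotypes shared by independent lines. If inconsistency persists, use a single-copy Rosa26 insertion, made inducible if lethal.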